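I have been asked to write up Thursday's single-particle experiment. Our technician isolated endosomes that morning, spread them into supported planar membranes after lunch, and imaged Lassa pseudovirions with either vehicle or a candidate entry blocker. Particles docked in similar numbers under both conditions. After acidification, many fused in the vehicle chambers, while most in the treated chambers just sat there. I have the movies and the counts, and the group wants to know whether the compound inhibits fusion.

Docking without fusion makes me ask whether the membrane could be at fault. That is a real concern when endosomes have been stored at −80 °C, because thawed material can form malformed membranes that bind particles normally but do not support fusion. It is the reason a stock needed for several days belongs at 4 °C, for no more than two weeks.

These endosomes, though, went from isolation to microscope on the same day. They were never frozen or stored, and the vehicle chambers show that the preparation supported fusion. I can read the difference in the ordinary way.

For each chamber, I will divide fused particles by docked particles to get the efficiency. Then I will calculate inhibition as 1 − (treated efficiency / vehicle efficiency) and report it with the counts and the variation between chambers. Since docking was similar, I will write that the compound reduced fusion at a step after binding in this preparation. Independent isolations will provide biological replication, as they would for any result.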